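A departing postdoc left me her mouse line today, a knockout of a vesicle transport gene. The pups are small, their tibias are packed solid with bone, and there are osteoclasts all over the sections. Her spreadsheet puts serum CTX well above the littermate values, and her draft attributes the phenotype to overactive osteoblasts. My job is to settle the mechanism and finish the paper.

Could these osteoclasts be failing anyway? CTX can more than double even when each cell hardly digs. Dividing by TRAcP 5b won't rescue the argument, since faulty transport may also block TRAP release.

I need to see them resorb. With no usable marrow, I'll take spleens early from about six pups per genotype, grow osteoclasts on bone with M-CSF and RANKL, and divide pit area by osteoclast counts from parallel wells. I'll fix a margin from wild-type variability first. If osteoclasts form and the knockout/wild-type confidence interval sits below it, the paper reports failed resorption.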